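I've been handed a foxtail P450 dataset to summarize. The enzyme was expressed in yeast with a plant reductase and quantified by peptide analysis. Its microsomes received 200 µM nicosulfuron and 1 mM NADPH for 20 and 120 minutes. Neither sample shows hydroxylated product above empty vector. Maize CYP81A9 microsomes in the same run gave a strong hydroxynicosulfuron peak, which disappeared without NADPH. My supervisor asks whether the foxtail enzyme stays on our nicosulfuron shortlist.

First I check that the positive control used the same herbicide in the same format. It did, since CYP81A9 hydroxylated nicosulfuron in these microsomal reactions. I would distrust a nicosulfuron blank from intact cells, or an unvalidated microsomal blank for pinoxaden or clodinafop, because those can conceal active enzymes despite good expression. Neither describes this run, so I have no reason to add whole-cell feeding. I'll record no detectable nicosulfuron hydroxylation under these conditions and take the enzyme off the shortlist.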